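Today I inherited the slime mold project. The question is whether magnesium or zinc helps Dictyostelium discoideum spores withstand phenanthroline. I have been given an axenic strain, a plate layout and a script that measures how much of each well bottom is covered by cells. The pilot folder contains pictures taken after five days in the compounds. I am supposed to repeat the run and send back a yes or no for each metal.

A quick "no" could write off a metal that keeps the cells alive while they remain unable to multiply. My script sees only area, so it would score those survivors much as it scores corpses. I need to give them a chance to grow.

I will run solvent, metal, chelator and combination wells in duplicate from three harvests, adding metal at the start and spanning several chelator doses. After the day 5 pictures, everything goes into ordinary medium, including the chelator-only wells. I will gently pellet and return loose spores. About four days later, I will take matching pictures and check that any new coverage really is amoebae.

My measure on both dates is combination coverage minus chelator-only coverage. A difference that appears late means that the metal preserved recovery. Equal regrowth calls for more chelator, and no regrowth calls for less.

I am borrowing this timing from chytrids, where the evidence is slim, so I will watch longer if growth is sluggish. A "yes" also won't tell me the chelator's target.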